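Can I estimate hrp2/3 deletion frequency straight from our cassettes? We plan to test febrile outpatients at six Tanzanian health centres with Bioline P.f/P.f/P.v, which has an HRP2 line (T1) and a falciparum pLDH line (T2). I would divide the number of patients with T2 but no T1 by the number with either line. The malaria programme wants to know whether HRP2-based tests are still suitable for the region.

Confirm the species in every T2-only patient before counting any of them as a suspected deletion. On this cassette, some *P. malariae* and *P. ovale* infections give exactly that pattern, so your ratio could suggest deletions where there are none. Keeping only dark lines will not help, because malariae can produce a strong T2.

1. Collect blood for PCR at enrolment, and treat T2-only patients promptly with a regimen that covers falciparum.
2. Enter them as "malaria positive, species unresolved". This holding category is a precaution whose benefit has yet to be demonstrated. Follow up every entry, or you will discard the very falciparum cases you are looking for.
3. Run PCR for falciparum, vivax, malariae and ovale. Expert microscopy is also workable. Refer patients with ovale for a decision on relapse prevention.
4. Send the samples that contain falciparum for hrp2/3 genotyping. Remove those without falciparum from both your numerator and your denominator.
5. Check your own kit lots, since labs have had mixed results. Take about ten PCR-confirmed, single-species malariae or ovale infections from records or stored blood, chosen regardless of their rapid test result, and tabulate the lines. Include falciparum and uninfected controls, which must read correctly.

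A single T2-only result among those malariae or ovale samples means that the pattern needs case-by-case confirmation. If there are none, as many as roughly 30% of such infections could still react. You would need PCR to show falciparum in a series of your own T2-only patients before reading the pattern that way routinely.

For this survey, budget for species PCR on all T2-only samples, and give the programme an estimate built on genotyped deletions in confirmed falciparum.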